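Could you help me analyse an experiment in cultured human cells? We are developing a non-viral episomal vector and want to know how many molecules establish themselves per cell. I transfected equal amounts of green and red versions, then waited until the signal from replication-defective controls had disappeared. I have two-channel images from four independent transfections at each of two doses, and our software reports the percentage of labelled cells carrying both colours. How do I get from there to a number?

Plan to estimate the colour share together with the founder number. Equal amounts of DNA need not establish equally, and even physically linking two replicons does not guarantee that they will. Any imbalance reduces the overlap, which looks like fewer founders. A strong skew can make a 50:50 calculation about twofold too low.

First, and above all, have the software export three counts per transfection: G for green alone, R for red alone and B for both.

Second, use each colour to measure the other. Under independent Poisson founding, the fraction of red cells lacking green is exp(−λg), so λg = ln(1 + B/R). Likewise, λr = ln(1 + B/G). Add them for λ, and take p = λg/λ as the green share. Overall green and red totals would make the shares look too even.

Third, where transfections give similar values, fit one λ per dose while letting each keep its own p. Define Pg = (exp(pλ) − 1)/(exp(λ) − 1) and Pr = (exp((1 − p)λ) − 1)/(exp(λ) − 1). Then maximise G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr), summed over transfections.

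Fourth, resample entire transfections for intervals, which will be rough with only four. Image enough fields to populate the rarer single-colour group, since a zero there leaves λ unbounded above. Give p, λ and the average among labelled cells, λ/(1 − exp(−λ)).

Finally, test across conditions, because two parameters will always fit one sample. Check early co-expression of non-replicating reporters, try a linked design if it can release two independent episomes, and cover a tenfold dose range. If λ rises with dose, delivery may be limiting.

The result is an average that assumes no transfer between cells. Episomes lost or silenced before imaging go uncounted, so describe it as detectable founders.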